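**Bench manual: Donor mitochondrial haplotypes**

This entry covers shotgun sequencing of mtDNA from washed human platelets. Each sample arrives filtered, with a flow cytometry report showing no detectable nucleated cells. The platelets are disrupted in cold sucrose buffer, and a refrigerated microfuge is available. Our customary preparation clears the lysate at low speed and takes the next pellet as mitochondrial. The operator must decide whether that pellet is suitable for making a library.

Platelets have no nuclei, and the report shows that no detectable white cells came with them. That settles the choice of spins. In a nucleated tissue such as moth thorax, substantial nuclear DNA can remain after low-speed clearing, so the next pellet may offer no mtDNA enrichment. Such material calls for a tuned intermediate spin, whose pellet is set aside before mitochondria are harvested. Here there is essentially no nuclear material to remove, and another discarded pellet would only cost yield. Follow the customary preparation.

1. Clear the lysate at 1,000 × g for 10 minutes at 4 °C, because unbroken platelets and large fragments settle readily.
2. Move the supernatant into a chilled tube, since the released mitochondria are still suspended.
3. Go directly to 13,000 × g for 10 minutes at 4 °C, so that the mitochondria are recovered together.
4. Extract this pellet and measure its DNA by fluorometry, because platelets yield little and the library kit must suit that input.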